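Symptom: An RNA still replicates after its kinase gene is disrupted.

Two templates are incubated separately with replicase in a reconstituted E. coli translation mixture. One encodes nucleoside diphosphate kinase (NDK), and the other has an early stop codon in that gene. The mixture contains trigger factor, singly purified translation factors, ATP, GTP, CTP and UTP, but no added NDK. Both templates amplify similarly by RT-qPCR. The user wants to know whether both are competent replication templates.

Host NDK carried in with purified components matters when a reaction must obtain its CTP from CDP through newly translated enzyme. In that design, carryover hides dependence on the gene. The remedy is to omit trigger factor, which can retain NDK activity despite repurification, and to clean the other proteins and ribosomes.

Here, CTP is in the recipe. The replicase has all four substrates from the start, so neither template needs to produce NDK. Similar amplification is a reasonable result, and you can assess it in the ordinary way.

1. Keep the present mixture, including trigger factor. Extra columns and ribosome washes would take time and could lower translation yield without helping to answer this question.

2. Set up replicate reactions with equal molar amounts of each template, using one master mix so that both receive the same replicase and nucleotides.

3. Include a reaction without template to detect stray RNA, and one without replicase for each template to show the signal from input alone.

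4. Sample at time zero and at several later times. Early samples matter because templates with different rates can reach the same plateau.

5. Quantify by RT-qPCR with primers in a shared region and a standard curve for each RNA. Include a control without reverse transcriptase to detect leftover DNA.

6. Divide the copy number at each time by the starting copy number, and compare the templates over the period before amplification levels off.

7. Run the products on a denaturing gel to confirm that full-length RNA accumulates, since a shortened product could still contain the PCR target.

If both full-length RNAs increase and the controls behave as expected, report that both are competent templates under these conditions. No further purification is needed.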